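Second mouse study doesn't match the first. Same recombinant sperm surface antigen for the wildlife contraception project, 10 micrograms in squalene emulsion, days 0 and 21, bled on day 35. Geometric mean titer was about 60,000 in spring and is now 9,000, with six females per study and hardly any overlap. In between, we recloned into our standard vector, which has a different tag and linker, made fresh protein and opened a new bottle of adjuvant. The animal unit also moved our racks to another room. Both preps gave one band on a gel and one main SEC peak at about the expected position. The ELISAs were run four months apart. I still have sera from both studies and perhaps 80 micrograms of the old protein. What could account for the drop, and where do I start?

Start by rerunning all twelve sera side by side, since ELISAs four months apart aren't directly comparable. Use plates coated with old protein, new protein and, ideally, tag-free antigen. At 1 µg/mL and 50 µL per well, a plate takes only 5 µg. If the gap survives, my main suspect is the recloning.

- If the gap disappears on every coating, it was the assay. Include a pooled reference serum from now on. If both sets read low only on new protein, that protein coats poorly or has lost epitopes.
- If spring sera win only on old protein, much of their titer was probably against the old tag or linker. Confirm with an unrelated protein carrying that tag. Your useful response may never have dropped.
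- If spring sera win everywhere, the old tag or junction may have supplied a helper T-cell epitope, which matters especially for a self-like antigen. Compare MHC class II predictions for your strain, and return to the old construct.
- The same pattern could mean the old prep contained endotoxin or a little aggregate, both of which boost responses and can pass your checks. Compare endotoxin, DLS and the void regions of the saved SEC traces. If that explains it, add a defined stimulant such as MPLA.

Also verify the new sequence and recalculate the dose, since a different tag changes the extinction coefficient and antigen mass fraction. Check the adjuvant for separation or accidental freezing. The room move comes last, as I wouldn't expect it alone to cost sevenfold.

If the drop is real, immunize three groups of five or six with old protein, freshly made old construct and new construct, using the current adjuvant and room. Reserve 55 µg of old protein now for five mice at 5 µg twice, and match that dose throughout. If both old versions win, it's the construct. If only the original wins, it's the prep. If all are low, try another adjuvant lot.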